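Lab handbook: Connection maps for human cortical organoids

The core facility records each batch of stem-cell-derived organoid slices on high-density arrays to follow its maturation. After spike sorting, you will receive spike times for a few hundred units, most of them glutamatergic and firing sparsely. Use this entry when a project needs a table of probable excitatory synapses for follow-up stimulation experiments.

The customary approach accepts the pairs with the greatest lagged mutual information or transfer entropy. Both measures, however, reward a spike that forecasts silence. Such pairs are mostly unconnected and can push the threshold above real synapses. Step 3 matters most.

1. Choose bins and lags using simulations resembling your recording, because no width suits every preparation. If spikes are precisely timed and delays differ, scan lags with bins of around 1 ms and use each pair's cross-correlation peak. Excitation can appear negative elsewhere.

2. Code bins as 1 for firing and 0 otherwise. Count the four combinations of source state and lagged target state, and compute the score. Multiply it by the sign of n11·n00 − n10·n01 to distinguish extra spikes from missing ones.

3. Plot unsigned scores against lagged correlation, note the negative fraction of the tail, and keep only positive pairs. In a heavily contaminated tail, this can multiply the yield at fixed precision severalfold. Do not call the rejects inhibitory, since a lack of excitation can look the same.

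4. Raise the remaining scores to whichever power minimizes skewness, so extremes do not dominate the next fit.

5. Multiply the source's mean outgoing score by the target's mean incoming score, leaving out their own pair. Regress scores on this background and keep the residuals, because some cells score highly with everyone.

6. Multiply the standard deviations of the source's outgoing and target's incoming residuals to obtain v. Divide each residual by sqrt(max(v, median v)). This evens out variability without inflating nearly constant cells, though the gain is usually modest.

7. Set the threshold and check each stage by counting simulated connections inferred at fixed precision. Support comes from a narrow family of model networks, and adding the lag scan is untested, so deliver the table as candidates.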